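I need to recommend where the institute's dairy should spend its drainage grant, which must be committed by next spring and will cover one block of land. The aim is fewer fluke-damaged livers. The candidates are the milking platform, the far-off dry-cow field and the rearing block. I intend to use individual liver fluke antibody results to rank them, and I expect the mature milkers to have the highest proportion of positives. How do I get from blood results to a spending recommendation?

Above all, I need to find where negative animals become positive, because drainage is meant to prevent new infections. Ranking blocks by the prevalence in their present occupants would charge the milking platform with everything those cows caught earlier in life. Cows can be seropositive years after leaving pasture altogether, probably because untreated flukes from their heifer years live on. That pattern is known from some heavily infected, mostly Holstein Danish herds, so I should check for it here before spending.

I'll start with the records, listing where each age group grazed as heifers, as milkers and when dry, and when it was dosed.

Before turnout I'll screen for untreated, seronegative animals. I want heifers going to the rearing block, cows that will use only the platform, and cows due to spend time in the dry-cow field. I'll take as many as I can get, to avoid missing light transmission. Through the season I'll log moves, doses and any fresh-cut grass. About four weeks after housing, once antibodies have had time to develop, I'll bleed the same animals again.

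For each group I'll divide the number newly positive by the number of initial negatives retested. New positives among heifers point to the land grazed since their spring test. Those among platform-only cows implicate the platform, provided they had no other exposure. Cows that used both adult blocks show adult transmission, and I'll read them alongside the platform-only group. If no cows convert, their grazing was low risk that season.

I can't shorten this by ranking antibody levels or adding faecal tests. High readings, antigen and eggs all occur in cows that no longer graze.

If only heifers convert, I'll recommend trying the rearing block first, together with heifer treatment and yearly retests of negative cows. If cows also convert, I'll put the grant where new infections are concentrated and extend treatment and grazing changes to the adults.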